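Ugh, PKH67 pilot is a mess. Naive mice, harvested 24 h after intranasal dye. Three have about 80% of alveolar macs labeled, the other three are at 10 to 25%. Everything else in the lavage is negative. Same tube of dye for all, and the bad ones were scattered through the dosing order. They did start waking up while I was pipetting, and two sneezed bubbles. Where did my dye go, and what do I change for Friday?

Your dye was most likely sneezed out, left in the nose or swallowed because the mice were too light. Three good mice from the same tube say the dye is fine.

For Friday, anesthetize one at a time with 3 to 4% isoflurane until breathing is slow and regular and the toe pinch response is gone. Give 40 to 50 µL in drops timed to inhalation, then hold the mouse upright for 30 seconds. If it stirs, stop and reanesthetize. Preload the pipette and record any sneezes.

Beforehand, practice with Evans blue in two spare mice and check lungs versus stomach straight away. If delivery is still patchy, switch to oropharyngeal aspiration, provided your protocol covers it.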